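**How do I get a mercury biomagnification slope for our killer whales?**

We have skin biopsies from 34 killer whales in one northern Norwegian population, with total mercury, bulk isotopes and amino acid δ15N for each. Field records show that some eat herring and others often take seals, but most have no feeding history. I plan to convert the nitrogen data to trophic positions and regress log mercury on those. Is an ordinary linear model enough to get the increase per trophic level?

**Best answer:** Your slope depends first on how you calculate trophic position (TP). The standard glutamic acid–phenylalanine equation puts killer whales about two levels too low, because that gap widens less per step than assumed. Proline gives more plausible values in Norwegian killer whale skin:

TP = 1 + (Pro − Phe − 3.1)/4.5

Results from other labs are mixed, and the formula can misrank species, so test it on your whales with documented diets. They should fall near one plus the diet-weighted mean TP of their prey. If they miss badly, do not fit the slope.

If they agree, run the regression within this population and tissue only. Absolute TP is uncertain by about 1.5 levels, although much of that error is shared among your animals. Refit with 5.5 replacing 4.5 for every whale, because the divisor directly scales your slope. That alternative was fitted after the fact, so treat it only as a sensitivity test.

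TP can miss occasional seal-eating, and threonine is no dependable substitute. To explore that, cluster the multi-amino-acid profiles, label the clusters using known feeders, and compare their mercury.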